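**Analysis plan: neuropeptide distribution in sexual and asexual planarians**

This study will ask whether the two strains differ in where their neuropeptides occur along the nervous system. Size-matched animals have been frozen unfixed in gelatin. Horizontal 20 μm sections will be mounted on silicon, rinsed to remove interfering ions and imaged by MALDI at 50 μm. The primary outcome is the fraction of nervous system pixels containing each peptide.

**Preparation.** All sections will undergo critical point drying. Both nitrogen and desiccator drying can open cracks in this tissue, and the resulting empty pixels could pass for a strain difference. Supercritical CO₂ avoids the capillary forces thought to be responsible.

Rinses will consist of ice-cold 150 mM ammonium acetate (10 s) and pure isopropanol (30 s). The essential requirement is immediate, wet transfer into isopropanol in the dryer, and any section that dries early will be replaced. Filling with liquid CO₂ will be followed by a purge of at least 4 min, a 4 min hold above 1200 psi and 31 °C, a slow, warm bleed to 550 psi, and venting. We will sublime α-cyano-4-hydroxycinnamic acid to about 0.2 mg/cm² and humidify over 1 ml of 5% acetic acid for 225 s at 85 °C.

**Quality control.** Because the method has only qualitative support, photographs from before rinsing and after drying will be scored blind to strain. Damaged areas will be masked and reported. Fractions will be calculated only once known neuropeptides align with ganglia in nuclear-stained references.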